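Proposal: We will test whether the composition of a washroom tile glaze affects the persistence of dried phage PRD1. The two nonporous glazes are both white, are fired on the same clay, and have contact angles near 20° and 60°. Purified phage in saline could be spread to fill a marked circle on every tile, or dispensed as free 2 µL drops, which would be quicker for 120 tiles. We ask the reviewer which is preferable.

Review: The options differ in whether the experimenter or the specimen controls the size of the deposit. Leave it to the specimen, and one dose becomes two different loads per unit area. Heavier loads tend to stay infectious longer, so the less wettable specimen gains an advantage that is easily misread.

Here, free drops would occupy roughly 12 and 5 mm². The 20° glaze, with less than half the density, might be promoted as having an antiviral composition just because liquid runs out across it. The evidence comes from plain and coated glass, so on glazes I regard this as likely but unconfirmed.

Take the marked circles, because a fair comparison needs the same infectious units on each wetted square millimetre. Use one dose and volume, chosen to start several logs above detection. Inspect the circles to see that liquid neither creeps beyond the line on the first glaze nor withdraws from it on the second, since only the area really wetted counts. Add a tenfold dilution on both glazes to find how much density matters on tile. Finally, on one glaze, double both dose and area, which should leave survival about the same if density governs it.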